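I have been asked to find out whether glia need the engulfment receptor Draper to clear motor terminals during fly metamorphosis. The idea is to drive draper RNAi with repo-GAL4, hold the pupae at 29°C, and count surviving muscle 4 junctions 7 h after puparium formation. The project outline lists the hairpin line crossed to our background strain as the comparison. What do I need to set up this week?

Each count will come from a pupa that inherited both a driver and a hairpin, so it will reflect whatever either one does. That matters because repo-GAL4 heterozygotes, with nothing to express, retain half or more of their muscle 4 junctions at 7 h and 29°C. In shibire work, the UAS-only animals look close to normal, and the driver can supply most of the apparent phenotype. Swapping in a hairpin leaves that same driver in my flies. Following the outline, I could end up blaming Draper for it.

So I need three crosses in parallel: repo-GAL4 × hairpin, repo-GAL4 × background, and hairpin × that background. They will share one temperature schedule, and I will score several coded pupae from each. I will compare the controls first, since I also have to learn how this hairpin behaves alone.

My estimate will be knockdown arrest minus driver-only arrest. If the knockdown hits 100%, I will note that the ceiling hides the effect's full size. The driver-only vials go in this week with the others.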